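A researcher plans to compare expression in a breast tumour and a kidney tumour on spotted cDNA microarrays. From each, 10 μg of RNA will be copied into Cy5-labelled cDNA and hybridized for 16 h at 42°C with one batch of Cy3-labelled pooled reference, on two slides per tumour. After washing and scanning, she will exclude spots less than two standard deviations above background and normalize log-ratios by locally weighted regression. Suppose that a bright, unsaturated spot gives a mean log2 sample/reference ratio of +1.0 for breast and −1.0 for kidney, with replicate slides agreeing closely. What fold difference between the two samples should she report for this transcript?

Both tumours are measured against the same reference, so I can subtract the log ratios, and +1.0 minus −1.0 gives 2.0. What I need to check is whether anything fails to cancel in that subtraction.

Dye bias comes to mind first, because a particular transcript can report differently in Cy5 and Cy3 even after normalization, perhaps by a few tenths of a log2 unit. But both tumours carry Cy5 and the reference always carries Cy3. A bias of 0.3 would shift both readings by 0.3 and leave their difference untouched. Only a bias that changed between tumours would survive, and it would need to reach two whole log2 units to explain this result. With the same sequence, the same labelling chemistry and closely agreeing slides, I expect any such residue to be far smaller.

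Next I wonder whether a bright spot could run out of probe. Ten micrograms of total RNA holds roughly 200 ng of mRNA, so a fairly abundant transcript, at one part in a thousand, gives at most a few hundred million cDNA molecules. Diffusion over 16 hours covers only a millimetre or two, so perhaps a percent of them reach a spot bearing roughly a hundred million or more probes. That leaves spare capacity. Even if the spot did fill, sample and reference would compete in proportion to their concentrations, largely preserving the ratio. The detector is unsaturated, and the signal is well clear of the background cutoff, so neither end of the range troubles me.

She should report the transcript as about fourfold higher in the breast tumour sample than in the kidney tumour sample, a log2 difference of 2.0. A dye swap is not needed for this comparison, and the figure describes relative abundance in these two samples.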